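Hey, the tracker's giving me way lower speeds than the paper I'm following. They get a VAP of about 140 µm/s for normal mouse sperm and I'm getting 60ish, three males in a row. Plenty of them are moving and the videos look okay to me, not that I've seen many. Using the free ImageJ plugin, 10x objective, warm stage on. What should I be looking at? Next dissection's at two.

My best bet is a wrong frame rate or pixel size in the plugin, since healthy-looking sperm reading consistently at about half speed suggests a scaling error. You can check that on your existing videos before two.

1. Check the frame rate first. Video shot at 60 frames per second but analysed as 25 or 30 turns 140 into 58 or 70. Get the true rate from the acquisition timestamps, since exported files can carry a playback rate, and enter it in the plugin itself.
2. Check the scale with a stage micrometer or haemocytometer grid, using the same objective and binning. Overlooking 2x binning halves your speeds. A mouse sperm is about 120 µm long, which makes a handy rough ruler.
3. Look at the track overlay. Debris and stuck cells drag the mean down, and fast sperm get lost if the maximum step is too small. Exclude the former and allow about 10 µm per frame at 60 frames per second. Also match the paper's frame rate and smoothing, and see whether they averaged only progressive cells.
4. Consider whether the sperm really are slow. A warm stage can leave the slide well below 37°C, especially over the opening, and a plain coverslip squashes mouse sperm. Prewarm everything, use a chamber 80 to 100 µm deep, and match their medium and incubation time.

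To tell these apart, trace five typical swimmers by hand along their average paths for one second, using the verified scale and timing. If you get around 140, the analysis is at fault and your three males can simply be reanalysed. If you still get 60, look at the preparation.

If it's unresolved by two, let the cauda sperm swim out for ten minutes in warm medium with BSA, then film promptly at 60 frames per second or more. Save the raw files and a micrometer image so you can fix the analysis afterwards.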